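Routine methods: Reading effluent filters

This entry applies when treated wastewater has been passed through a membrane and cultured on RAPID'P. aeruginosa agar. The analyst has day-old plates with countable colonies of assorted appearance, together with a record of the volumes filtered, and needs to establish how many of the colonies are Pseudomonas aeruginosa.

Roughly a quarter of presumptive colonies on effluent membranes will not regrow directly on this agar, yet almost every true P. aeruginosa will.

1. Accept brown, blue, green and mixed shades, because most genuine colonies show brown, and plain blue or green usually means another organism.
2. Restreak each onto the same medium, fitting eight per plate to keep confirmation cheap.
3. Incubate for 21 ± 3 hours at 41.5 °C and count only target-coloured regrowth, since failures are overwhelmingly other species.
4. Initially, identify duplicates grown on non-selective agar to check the losses, because supporting evidence is sparse.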